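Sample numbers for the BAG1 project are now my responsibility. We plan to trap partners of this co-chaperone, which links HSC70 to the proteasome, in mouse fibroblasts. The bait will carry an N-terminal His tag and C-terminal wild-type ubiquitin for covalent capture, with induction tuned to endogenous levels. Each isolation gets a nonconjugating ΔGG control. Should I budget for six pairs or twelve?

Most colleagues would ask about overexpression artefacts, but matching the endogenous level deals with that.

What bothers me is that we're putting a potential destruction mark on a protein whose work takes it to the site of destruction. If the mark is acted upon, captured material disappears before harvest. Replication helps to separate a signal from noise, but only if some signal survives.

Human HSC70 fused to wild-type ubiquitin loses almost its entire partner list, probably by degradation through lysine 48 chains. Its paralog HSP70 doesn't, so I can't be certain about BAG1 in mouse cells. Its role makes it a strong suspect, though. I could get nothing from six pairs, blame statistical power, and pay for twelve more with the same outcome.

The first budget item will be K48R ubiquitin in both the active bait and its ΔGG control. I'll check by blot that the active one alone gives a conjugate ladder. If we want to know whether BAG1 really is sensitive, we can compare recovery of its known partner HSC70 with the two ubiquitin variants. For the main experiment I'll request twelve pairs, since six are likely to miss many partners, plus ubiquitin-only controls, all built with K48R.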